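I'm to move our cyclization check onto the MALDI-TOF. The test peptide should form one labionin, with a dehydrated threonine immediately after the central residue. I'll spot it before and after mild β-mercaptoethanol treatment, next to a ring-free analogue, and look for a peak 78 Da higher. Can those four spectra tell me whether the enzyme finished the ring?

That threonine puts dehydrobutyrine inside the ring. In at least one scaffold, dehydrobutyrine there adds β-mercaptoethanol while its linear counterpart stays unreacted, so I must check ours. A shifted peak wouldn't prove leftover dehydroalanine or failed closure, even beside an unchanged control. Nor would a missing peak exclude dehydrobutyrine. I'll treat a separate aliquot with iodoacetamide, looking for +57.02 Da from free cysteine. I'll also hydrolyze and derivatize some for LC-MS, since labionin weighs the same as lanthionine plus dehydroalanine. Those two tests will decide my call.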